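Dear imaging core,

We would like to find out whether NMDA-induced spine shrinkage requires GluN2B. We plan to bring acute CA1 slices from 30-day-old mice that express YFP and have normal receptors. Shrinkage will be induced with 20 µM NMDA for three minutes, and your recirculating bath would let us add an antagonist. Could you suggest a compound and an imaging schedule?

Dear colleagues,

Whichever compound you add, the receptor will still be in the membrane, so we should ask what it will remain able to do. Disabled proteins often keep some binding activity, and can then give quite different results from absent ones. In the developing fly wing, depleting the JAK/STAT receptor lets excess ligand spill onto neighbouring cells, whereas a truncated receptor blocks the pathway without spillover, because it still catches the ligand.

Your receptor would also go on catching its ligand under the customary GluN2B inhibitor, Ro 25-6981, which reduces ion flow allosterically. Unlike the truncated fly receptor, though, it keeps its tail and can still signal. Shrinkage is known to depend on agonist binding and that tail, and to proceed without ion flow. You could halve the current, see full shrinkage, and wrongly dismiss GluN2B.

Please order conantokin-G, which competes at the GluN2B glutamate site. We will preincubate slices in 2 µM peptide or vehicle for 40 minutes and maintain treatment through a 30-minute baseline, the NMDA pulse and another hour of imaging. Allow eight or nine mice per group. At 50–60 minutes, expect roughly 15% volume loss with vehicle, and about a quarter as much with the peptide.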